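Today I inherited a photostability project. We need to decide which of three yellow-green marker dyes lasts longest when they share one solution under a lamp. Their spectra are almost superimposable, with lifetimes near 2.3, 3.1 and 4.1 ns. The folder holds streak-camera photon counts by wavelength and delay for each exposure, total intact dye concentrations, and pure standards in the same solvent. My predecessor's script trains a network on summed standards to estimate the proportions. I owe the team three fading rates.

The rates can be no better than the proportions, so I'll start with what the network sees. If the script scales each matrix by one number, the slight spectral contrasts survive and become the easiest thing to learn. Actual solutions needn't match those contrasts. I could then declare a dye bleached when its signal had merely been assigned to a neighbor, and testing on more sums would never tell me.

I want decay shape to carry the answer. After background subtraction and cropping from the peak, I'll express the standards per unit concentration at equal acquisition time and mix them numerically. Only then will I divide each wavelength's trace by its own peak height. Weak wavelengths would turn into amplified noise, so I'll cut those where replicate lifetimes scatter widely. The lamp series gets that same cut and scaling.

I can't assume this lightly tested approach works on our camera. I'll prepare known solutions, including some with one dye scarce, and compare both scalings. Once those come out right, I'll multiply fractions by totals and fit the fading curves.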